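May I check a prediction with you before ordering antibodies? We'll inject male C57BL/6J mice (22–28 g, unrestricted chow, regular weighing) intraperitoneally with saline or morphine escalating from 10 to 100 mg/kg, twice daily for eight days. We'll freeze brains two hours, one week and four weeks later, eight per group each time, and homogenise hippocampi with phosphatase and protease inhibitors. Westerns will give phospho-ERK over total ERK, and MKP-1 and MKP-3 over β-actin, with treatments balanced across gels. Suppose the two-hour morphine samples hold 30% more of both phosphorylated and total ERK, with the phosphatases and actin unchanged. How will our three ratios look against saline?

Let's set each saline signal to 1 and follow the amounts. Phospho-ERK becomes 1.3 and so does total ERK. If, for illustration, 10 of every 100 ERK molecules were phosphorylated with saline, we now have 13 of 130, which is the same fraction. The antibodies' different sensitivities cancel when we compare with saline on the same gel.

Could anything saturate? ERK and actin are abundant, and at roughly 20 to 30 µg of protein per lane their signals can flatten. If the true 30% rise in total ERK registered as only 10% while phospho-ERK stayed linear, we would get 1.3/1.1, an apparent 18% increase. That requires losing two thirds of the increment, which a short lysate dilution series would readily reveal and let us avoid. Equal actin amounts would give equal bands either way.

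We should also compare rates. Phosphates can be lost within seconds to minutes after death, dissection takes roughly a few minutes, and our inhibitors arrive only at homogenisation. But if both groups lose half, we compare 0.65 with 0.5 and still get 1.3. To shift the ratio by 20%, morphine samples would have to retain 60% against saline's 50%. With matched handling and no change in the measured phosphatases, we have no particular reason to expect that.

So at two hours, we expect all three ratios to be about 1.0 relative to saline: 1.3/1.3 for phospho-ERK over total ERK, and 1/1 for both MKP-1 and MKP-3 over actin. The tissue really does hold 30% more phosphorylated ERK, but our ratio reports the phosphorylated fraction. We can see the rise with the same antibodies by also expressing phospho-ERK and total ERK over actin, each of which should be about 1.3 times saline.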